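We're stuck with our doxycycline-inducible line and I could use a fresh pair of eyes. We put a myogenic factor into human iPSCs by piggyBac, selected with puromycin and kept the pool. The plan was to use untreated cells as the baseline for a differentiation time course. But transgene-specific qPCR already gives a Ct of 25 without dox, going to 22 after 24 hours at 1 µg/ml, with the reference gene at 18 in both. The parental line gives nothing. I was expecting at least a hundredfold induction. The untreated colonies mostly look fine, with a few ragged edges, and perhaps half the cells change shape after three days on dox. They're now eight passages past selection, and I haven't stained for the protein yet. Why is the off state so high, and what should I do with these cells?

I'd first suspect that much of your off signal is DNA. PiggyBac usually inserts multiple copies of an intronless cDNA, so a little genomic carryover can give a Ct of 25, and the parental line can't control for that. Run both RNA samples without reverse transcriptase. If the untreated one still comes up near 25, treat with DNase in solution and repeat. If it is five or more cycles later, the RNA is real.

In that case, the likely cause is leak from a subset of cells with many copies or insertions near enhancers, which cloning should fix. Tetracycline in the medium is only worth chasing if you use serum. A few ragged edges are common in iPSCs and don't establish leak.

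Your on state may be weak too. Taken at face value, you go from about 0.8% to 6% of the reference, and only half the cells changing shape suggests a mixed or partly silenced pool. Nonresponders at that frequency would cost you only about twofold, though, so they can't explain the whole shortfall. More dox is unlikely to help, as 1 µg/ml is normally saturating.

Stain for the factor and OCT4 with and without 48 hours of fresh dox, alongside parental cells. Scattered bright cells without dox mean a leaky subpopulation, while negative cells on dox suggest silencing or missing rtTA. If nearly all stain but only half change shape, work on the differentiation conditions, since pluripotency medium opposes myogenic conversion. If untreated cells have real RNA but no protein, some of the signal might be antisense RNA, since ordinary qPCR counts both strands. You can check by reverse transcribing separately with the reverse primer (copies sense), the forward primer (copies antisense) and no primer (background).

Freeze some of the pool now. If it proves clean without dox and mostly positive with it, carry on. Otherwise, thaw your earliest vial, reselect in puromycin and screen 12 to 24 clones in duplicate wells, keeping two or three with tight, uniform induction and a normal karyotype. If none qualifies, rebuild with less transposon DNA or target AAVS1. Whichever cells you use, include parental cells with and without dox in the time course, so your baseline doesn't rest on a perfect off state.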